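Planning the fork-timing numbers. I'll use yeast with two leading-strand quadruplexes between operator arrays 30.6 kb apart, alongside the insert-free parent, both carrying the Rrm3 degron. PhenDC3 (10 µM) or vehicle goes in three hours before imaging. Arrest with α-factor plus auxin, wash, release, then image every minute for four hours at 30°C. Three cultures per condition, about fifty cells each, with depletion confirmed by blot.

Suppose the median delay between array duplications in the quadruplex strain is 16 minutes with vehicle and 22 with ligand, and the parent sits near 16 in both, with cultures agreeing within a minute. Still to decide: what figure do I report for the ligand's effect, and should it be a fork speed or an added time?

Let's imagine our figure proves wrong despite a clean blot and a flat parent. Where could that happen? We only time cells that duplicate both arrays, so permanently stalled forks could vanish from the median. But four hours is generous for a 22-minute delay, and shifting a median much would take substantial losses. Counting cells that duplicate only the first array covers this.

Working further back, we reach the wash. If auxin isn't restored, Rrm3 could return after a blot taken at arrest, so we keep auxin and ligand in the release medium and sample during S phase. Recovery would affect whether we can say "Rrm3-depleted", but it would hardly create a delay that needs both insert and ligand. General slowing by PhenDC3 is answered by the unchanged parent.

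We therefore report (22 − 16) − (16 − 16), or about six minutes of added, quadruplex-dependent replication time, with uncertainty from the culture medians. Dividing distance by time gives 1.9 versus 1.4 kb per minute, but that spreads a probably local pause over 30.6 kb, so it is only an apparent average speed. The six minutes belongs to the whole insert, since we can't assume three per quadruplex.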